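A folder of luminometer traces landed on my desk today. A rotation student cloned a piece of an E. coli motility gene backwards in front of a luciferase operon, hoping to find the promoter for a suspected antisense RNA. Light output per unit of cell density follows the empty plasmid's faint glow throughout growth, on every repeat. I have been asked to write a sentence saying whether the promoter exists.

For now, my sentence has to say "unresolved." The insert might suppress some of the plasmid's stray glow while its own promoter adds a similar amount back. Repeating the traces would never separate those effects.

What I need is the identical insert with each candidate −10 element knocked out by a point mutation, for instance thymine to adenine at −7 for sigma-70. I'll run it beside the original and subtract its light output from the original's. If the mutant is consistently dimmer, the fragment has promoter activity, even though the original merely matches the empty plasmid.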